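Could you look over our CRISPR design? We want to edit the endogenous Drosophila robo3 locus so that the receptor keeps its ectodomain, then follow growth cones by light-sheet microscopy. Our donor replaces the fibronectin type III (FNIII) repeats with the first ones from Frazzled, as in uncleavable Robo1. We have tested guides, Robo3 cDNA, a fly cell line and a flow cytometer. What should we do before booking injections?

Map where Robo3 is cut, and build the donor around a small edit that blocks cleavage while preserving RPTP69d binding. In cultured cells, the Frazzled replacement leaves Robo3 cleavage unchanged and eliminates detectable binding to RPTP69d, which normally raises Robo3 surface levels. Your knock-in could therefore misguide axons through a shortage of surface receptor while still being shed.

1. Express Robo3 with an extracellular epitope tag and cytoplasmic GFP, and blot lysate and medium. Locate the cut by sizing deglycosylated fragments against truncation standards, or identify the new terminus by mass spectrometry. Use inhibitors and knockdown to test whether Robo1's protease is responsible.
2. Make several short deletions or length-preserving substitutions there, keeping the native FNIII repeats where possible. Be careful near the membrane, since RPTP69d appears to bind through its own transmembrane or juxtamembrane region.
3. At expression matched to wild type, blot for GFP and calculate fragment / (fragment + full-length). Require a clear drop, along with less ectodomain in the medium.
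4. Confirm that each candidate co-immunoprecipitates both Slit and RPTP69d. Your Frazzled design makes a useful negative control for the latter.
5. Stain the extracellular tag without detergent, gate on live single cells, and divide staining by GFP fluorescence. Do this with and without coexpressed RPTP69d, and require the same rise as wild type. Positive surface staining alone would miss a loss of this regulation.
6. Inject only a design that passes everything, then recheck cleavage in neural tissue. If no edit separates cleavage from binding, do not assign its phenotype to shedding alone.

This route is a proposal, as no validated uncleavable Robo3 comes with it. The warning rests on one chimera in culture, so its behavior in flies and swaps with other boundaries remain open. Steps 3 to 5 will show how your version behaves.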